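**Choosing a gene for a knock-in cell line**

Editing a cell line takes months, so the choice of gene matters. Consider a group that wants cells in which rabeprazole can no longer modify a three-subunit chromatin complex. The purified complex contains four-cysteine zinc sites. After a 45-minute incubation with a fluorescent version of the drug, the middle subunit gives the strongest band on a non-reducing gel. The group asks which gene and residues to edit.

First establish where the probe originally attaches. Its bond to the protein is an exchangeable disulfide, which free cysteines can break or relocate. The strongest band may belong to a recipient, and quenching at the end cannot restore the original pattern.

Repeat the labelling with N-ethylmaleimide (NEM) present throughout. NEM caps free thiols, whereas zinc ligands are mostly spared and still take up probe. Prepare the complex at 0.2 mg/mL in pH 7.5 buffer without reductants or chelators. Combine 10 µL with 10 µL of fresh 40 mM NEM for 10 minutes at room temperature. Add 10 µL of 3 µM fluorescent probe, followed 2.5 minutes later by non-reducing sample buffer.

Evidence for the benefit is limited and qualitative, and excess NEM damages some zinc sites. Compare 0, 1, 10 and 50 mM, keeping the lowest concentration that gives sharp, selective labelling.

Before editing cells, mutate several ligands of the identified subunit individually and test the purified variants in the same way. One ligand may be dispensable, so choose a substitution that actually removes labelling.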